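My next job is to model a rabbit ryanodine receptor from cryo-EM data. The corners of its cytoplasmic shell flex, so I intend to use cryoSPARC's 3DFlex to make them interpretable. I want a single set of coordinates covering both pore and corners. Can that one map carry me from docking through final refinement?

I can't judge that from the masked FSC. It can look fine while unmasked 3DFlex half-maps correlate spuriously at high resolution, perhaps through overfitting of background noise. I'll plot both curves to Nyquist alongside those from conventional focused refinement of the same particles.

If the unmasked curves are clean, the better density wins. If only 3DFlex has a raised tail, I'll settle for a usable compromise, whether or not it improves the model. I'll dock the corners into that map, filtered just coarser than their local resolution and far from the tail, then build the rest and refine everything against the conventional map.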